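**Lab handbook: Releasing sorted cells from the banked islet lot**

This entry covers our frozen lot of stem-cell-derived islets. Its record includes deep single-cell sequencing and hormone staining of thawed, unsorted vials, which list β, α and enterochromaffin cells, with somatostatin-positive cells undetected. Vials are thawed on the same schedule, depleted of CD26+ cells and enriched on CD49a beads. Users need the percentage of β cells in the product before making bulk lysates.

The usual check pairs insulin with SLC18A1, and its weakness is that it cannot identify δ cells. When the input contains them, they can be captured with β cells, which makes somatostatin the better second antibody. This lot has no detectable δ cells to carry over, so use the usual panel.

1. Plate a sorted aliquot at low density, because touching cells are hard to score individually.
2. Stain for insulin and SLC18A1 with DAPI, because enterochromaffin cells are known to be in the input.
3. Score several hundred cells and divide the insulin-positive, SLC18A1-negative count by all nuclei. Including unstained cells in the denominator avoids inflating purity.
4. If many cells lack both markers, stain a second aliquot for glucagon, since α cells may escape depletion.
5. Record the purity and proceed to lysis, so that the figure describes the material assayed.

Reports of δ carryover vary between labs. Check the record whenever the lot changes, and if δ cells are present, measure their share after sorting with an insulin and somatostatin stain.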